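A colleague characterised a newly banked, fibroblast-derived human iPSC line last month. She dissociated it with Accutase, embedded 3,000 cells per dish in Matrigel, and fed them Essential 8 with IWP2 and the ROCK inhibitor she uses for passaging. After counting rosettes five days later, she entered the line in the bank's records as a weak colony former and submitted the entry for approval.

That label is premature, because her seeding conditions may explain the count. Sparse cells in gel often die in albumin-free Essential 8 even with ROCK inhibitor present. She should repeat the assay with 1% (w/v) serum albumin alongside 10 µM Y-27632 from resuspension onwards, keeping the albumin for the first day and IWP2 throughout. This can lift survival to roughly the level of 10% CloneR. Findings differ among labs, so approval should await triplicate counts for this line with each additive separately, both together, and CloneR.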